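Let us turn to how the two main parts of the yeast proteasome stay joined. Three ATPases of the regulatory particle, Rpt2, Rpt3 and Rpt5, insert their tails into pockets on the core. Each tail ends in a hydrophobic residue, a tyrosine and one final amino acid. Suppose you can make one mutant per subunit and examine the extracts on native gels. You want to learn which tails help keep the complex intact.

The usual first thought is to clip off the final amino acid, since that displaces the carboxylate used in docking. You would then add Nas6, a chaperone that dissociates weakened proteasomes but leaves wild type alone. Your Rpt3 and Rpt5 mutants would respond, your Rpt2 mutant would not, and you might wrongly dismiss its tail.

So take off all three residues. Rpt2 then responds too, though less than the other two. Perhaps the tyrosine keeps some grip after the smaller cut, but that idea is untested. Do not worry about having nothing left to load, because each complete deletion is viable and yields enough 26S.

Prepare extracts in 1 mM ATP and 5 mM magnesium chloride, avoiding ATPγS, which masks the effect. Add 0, 0.1 and 1 µM Nas6, and blot for both particles. Against each untreated sample, look for doubly capped complexes giving way to free regulatory particle. The Rpt2 evidence is qualitative, so back up your gel by overexpressing Nas6 and scoring growth at high temperature.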